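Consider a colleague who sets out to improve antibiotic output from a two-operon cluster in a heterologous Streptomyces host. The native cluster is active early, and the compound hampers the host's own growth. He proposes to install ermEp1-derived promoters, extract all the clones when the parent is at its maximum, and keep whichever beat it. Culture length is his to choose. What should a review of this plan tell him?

A quick ranking could mistake an unfinished culture for a poor producer. Swaps like his can delay production by about half a day and keep it going for days beyond the parent's maximum. This is known from a handful of sparsely sampled pamamycin clones of Streptomyces albus, so for his compound it is a risk to check. A promoter's strength at one time cannot settle the matter, since it establishes neither onset nor duration.

He should vary both promoters at once and choose clones by the compound he actually needs. Strong pairs can alter the mix of congeners while cutting the total. For pamamycins in a host with an additional exporter copy, about a hundred clones read at 90 h make a practical screen, though he may need to adapt that. Many blanks should not alarm him. His controls should be the unaltered cluster and both single swaps, because a full change in composition can take both replacements.

The most important addition comes before he commits to a harvest. He should grow the parent beside two or three chosen clones, using three cultures apiece and matched inocula. Biomass and individual congeners should be measured at inoculation, every 12 h until 96 h, and at about 18 h. Each onset should be recorded as lying between the final negative sample and the first positive one. Early samples matter as well as late ones, since he cannot assume which way the timing will move.

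Any delay would remain unexplained by those curves. It might reflect transcription, translation, precursors or the clones his screen favored. If he needs the reason, he should examine both operons' RNA around onset before attributing it to the promoters.

The review should approve the parent's harvest time only for matching curves. Otherwise, he should first try a harvest tailored to each strain and prolong any culture that is still accumulating product.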